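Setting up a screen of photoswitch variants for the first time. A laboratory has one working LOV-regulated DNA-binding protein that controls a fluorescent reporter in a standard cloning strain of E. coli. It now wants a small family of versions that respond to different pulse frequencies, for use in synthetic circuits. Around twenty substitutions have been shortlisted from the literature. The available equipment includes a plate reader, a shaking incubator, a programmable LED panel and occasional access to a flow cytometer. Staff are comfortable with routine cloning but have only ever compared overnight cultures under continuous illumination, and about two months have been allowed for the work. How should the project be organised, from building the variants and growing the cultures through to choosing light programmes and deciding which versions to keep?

Organise the screen around dark recovery time, which largely sets how long each variant remembers a pulse. Slow variants stay active between sparse pulses, while fast ones need frequent pulses. Expect different frequency thresholds, since a preference for one frequency usually needs extra circuitry.

Spend the first two or three weeks making single substitutions in one backbone, prioritising those reported to alter recovery, and sequencing the plasmids. Build several fast and several slow candidates, because either kind can raise dark activity or stop the protein switching. This varies between proteins and may not affect yours, so check each beside the parent. Meanwhile, establish the assay with the parent, a reporter-only strain and a constitutive reporter to reveal bleaching or toxicity.

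Overnight endpoints can hide kinetic differences, so dilute dark-grown starters to an OD600 of about 0.01 in supplemented M9 and measure after four to six hours, still in exponential growth. Use black, clear-bottomed plates, handle them under red light, and check the panel for uneven illumination and heating. Keep the temperature fixed, because recovery speeds up with warmth. A red reporter is convenient, as reading GFP also excites the switch.

In week four, test three colonies per variant in darkness and at several continuous intensities, dropping leaky or unresponsive ones. In weeks five and six, give the survivors five-second pulses every 15 seconds, one minute, five minutes and 20 minutes, at an intensity that saturates the parent. Then hold the duty cycle at 10% across those periods to separate timing from total dose. If the panel runs only one programme, use successive runs with the parent on every plate. Subtract blanks, divide fluorescence by OD, and scale each variant between its own dark and fully lit values. Report the dark value separately, since scaling hides leak.

Use the last fortnight to repeat the best six on three days, with one cytometry session to check for mixed populations. Keep three or four with low leak, normal growth, ideally at least fivefold induction, and half-maximal pulse intervals about threefold apart. You may have to accept fewer or closer variants, as a mutation can shift timing far less in the full protein than in the isolated LOV domain. If the curves all overlap, try shorter, dimmer pulses and a wider range of intervals before combining substitutions.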